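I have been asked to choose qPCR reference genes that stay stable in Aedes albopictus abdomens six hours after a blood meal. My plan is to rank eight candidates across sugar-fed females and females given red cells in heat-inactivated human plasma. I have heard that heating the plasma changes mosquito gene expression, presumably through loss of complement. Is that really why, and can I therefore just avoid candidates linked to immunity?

Heating does shift hundreds of host genes at this time point, and the usual rise in Wolbachia transcripts disappears. Complement loss is only a hypothesis, though. Altered intake or digestion could also be responsible, so I cannot trust a gene just for being unrelated to immunity. A candidate that looks steady on heated plasma might still respond to blood. I will split one plasma batch, heat half at 56°C for 30 minutes, and add the same washed red cells to both halves. I will feed these and sugar to one cohort and keep only genes stable across all three diets.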